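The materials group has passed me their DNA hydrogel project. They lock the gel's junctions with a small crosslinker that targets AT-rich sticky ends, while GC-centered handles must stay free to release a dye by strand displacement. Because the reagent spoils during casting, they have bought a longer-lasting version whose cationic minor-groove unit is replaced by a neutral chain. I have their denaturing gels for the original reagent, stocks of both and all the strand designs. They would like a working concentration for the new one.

I should test the new reagent on the handles and other GC variants before optimizing any concentration on the junctions. Its reactive groups are intact, but the discarded unit may have been responsible for both finding the junctions and sparing the handles. A cationic hydrogen-bond donor suits the electronegative AT-rich groove and fits badly against guanine amino groups. Once it is gone, the remaining scaffold's own preference takes over, and that could run the opposite way. If I just increased the dose until the junctions locked, I might seal every handle first.

My plan has five steps.

1. I will make short, matched duplexes with one candidate site each, since overlapping sites would exaggerate yield. They will cover the junction, the handle, and GC replacements at central, reacting and flanking positions. I need doubles as well as singles, because one replacement may be tolerated.
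2. I will expose the full set to each reagent in casting buffer at the same pH, with untreated controls and replicates.
3. I will find each reagent's best substrate and choose an exposure that leaves it unsaturated. On denaturing gels, the fraction is X/(X + U), where X and U are the crosslinked and uncrosslinked intensities. I will compare rank orders, because the reagents' effective doses differ.
4. I will locate the reacting bases using heat depurination, piperidine and fragment mass spectrometry. A handle with no crosslink could still be modified on one strand.
5. I will compare the intact duplex's mass gain with the expected addition, bearing in mind that isomers weigh the same.

The case for reversal rests on very little data, from short duplexes, and its cause is not settled. If both reagents select and avoid the same sites, I can titrate in the hydrogel itself. Otherwise, the group needs redesigned strands or a different reagent.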